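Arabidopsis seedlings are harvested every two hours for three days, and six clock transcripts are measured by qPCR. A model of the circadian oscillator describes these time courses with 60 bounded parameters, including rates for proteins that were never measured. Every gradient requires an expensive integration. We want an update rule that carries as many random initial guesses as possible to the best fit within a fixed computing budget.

Each observation is a model output plus noise. Gaussian noise of known variance gives the objective ½Σrᵢ² in standardized residuals. With residual Jacobian J, its gradient is g = Jᵀr and its Hessian is JᵀJ + Σrᵢ∇²rᵢ.

Gauss-Newton retains only B = JᵀJ. Along weakly measured directions, the discarded term can dominate. An exact trust-region solution is free to pursue all these misdescribed directions, which probably explains why it usually delivers fewer successes per gradient than a restricted step.

We therefore retain just two directions: the gradient, which is independent of B, and the Newton direction, which supplies fast convergence.

Let v hold the distances to the bounds along −g. Define D = diag(√v), ĝ = Dg and H = DBD + diag(|g|). Take an orthonormal basis Q for ĝ and −H⁺ĝ. The update is DQq, where q minimizes ĝᵀQq + ½qᵀQᵀHQq inside the radius.

This argument is no proof, and laboratories report mixed outcomes. Run both solvers from matching guesses, comparing how many finish within two log-likelihood units of the overall best, in total and per gradient.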